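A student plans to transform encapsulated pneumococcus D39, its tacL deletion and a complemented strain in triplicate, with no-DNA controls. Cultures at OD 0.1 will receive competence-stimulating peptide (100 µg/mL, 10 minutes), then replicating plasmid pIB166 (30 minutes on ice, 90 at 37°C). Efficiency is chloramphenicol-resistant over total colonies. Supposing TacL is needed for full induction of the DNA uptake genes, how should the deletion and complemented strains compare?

The deletion should give a clearly lower transformation efficiency than D39, and the complemented strain should return to about the wild-type level. The no-DNA controls should give essentially no resistant colonies.

Added peptide bypasses the cells' need to make their own competence signal, but they must still respond by building the uptake machinery. If full induction requires TacL, fewer mutant cells will take up and establish pIB166. Some transformants may remain, since induction need not be abolished. Dividing by total colonies allows for differences in viable numbers, and rescue by complementation ties the defect to tacL.

The capsule might seem a concern because it lowers transformability. However, all three strains share the same capsule background, and encapsulated D39 transforms with added peptide, so this mainly sets the common baseline. To create or hide the difference, the deletion would have to change the capsule substantially, and nothing here suggests that it does. The expected order is therefore wild type roughly equal to complemented, with both above the deletion.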